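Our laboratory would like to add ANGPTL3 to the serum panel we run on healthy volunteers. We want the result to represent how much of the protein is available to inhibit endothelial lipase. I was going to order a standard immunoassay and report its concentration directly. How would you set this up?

Set up a trimer assay. A total immunoassay reads far higher because it includes serum's commonest form, full-length monomer, which probably does not inhibit this enzyme.

Capture with biotinylated 1G12 and detect with ruthenium-labelled 1G12, leaving single-epitope monomers almost silent. Use verified trimer standards and a consistent feeding state. For another clone, size-fractionate separately spiked sera: wild-type trimer and L124A monomer should raise total signal in different peaks, but only wild type should clearly raise same-antibody signal. Report trimers alongside a separate measurement of ANGPTL3/8, which also inhibits.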